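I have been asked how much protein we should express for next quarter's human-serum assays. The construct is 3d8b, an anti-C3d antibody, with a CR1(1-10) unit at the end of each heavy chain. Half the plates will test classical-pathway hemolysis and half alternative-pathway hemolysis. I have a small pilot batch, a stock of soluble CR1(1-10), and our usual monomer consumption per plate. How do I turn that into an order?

I can't just halve our molar consumption. In human serum, these fusions beat the monomer roughly 6- to 12-fold per mole in the alternative pathway, but their potent classical inhibition lacks that large gain. Applying it everywhere would leave me short.

I'll titrate the pilot beside the monomer in both pathways, matching serum within each, and compare monomer IC50 divided by fusion IC50, using intact-protein molarity. As a first attempt, I'll divide each pathway's monomer requirement by its own ratio. Then I'll add the two amounts, convert to mass and order that.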